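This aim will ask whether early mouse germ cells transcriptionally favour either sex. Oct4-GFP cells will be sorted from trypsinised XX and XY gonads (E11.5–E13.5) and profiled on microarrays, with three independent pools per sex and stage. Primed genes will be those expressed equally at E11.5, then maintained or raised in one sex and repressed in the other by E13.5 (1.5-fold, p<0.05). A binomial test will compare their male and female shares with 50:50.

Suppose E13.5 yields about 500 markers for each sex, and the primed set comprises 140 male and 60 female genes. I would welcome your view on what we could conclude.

A 50:50 null assumes that each sex has a similar opportunity to contribute primed genes. Unequal marker lists could violate this, but producing 140:60 would require about 2.3 times as many male markers. With roughly 500 each, that explanation fails: about 28% of male markers are primed, against 12% of female markers.

The binomial test also assumes independent observations, whereas genes are co-regulated. The split lies about 5.7 standard errors from equality, giving a nominal p near 10⁻⁸. That overstates the certainty, but the effective number of independent genes would have to fall roughly eightfold to lose significance.

Finally, priming is easiest to interpret when both lineages differentiate on similar schedules. By E13.5, XX germ cells are entering meiosis and shutting down progenitor genes, while XY cells retain more of them. This probably contributes to the asymmetry, but it describes how the resemblance arises and does not make it false.

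The result would support male-biased transcriptional priming as defined: among genes shared at E11.5 that later diverge through repression, about 70% belong to the E13.5 male programme. It would not establish commitment to a male fate, which depends on signals from the surrounding gonad.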